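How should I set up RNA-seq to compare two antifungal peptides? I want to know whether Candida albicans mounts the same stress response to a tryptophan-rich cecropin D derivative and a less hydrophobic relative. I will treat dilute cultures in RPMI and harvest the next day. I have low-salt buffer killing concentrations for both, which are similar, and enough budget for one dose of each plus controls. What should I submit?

Best answer: Settle the doses first, or you may compare dying cells with barely stressed ones. In dilute RPMI cultures, the tryptophan-rich peptide inhibits growth by 90% at its buffer killing concentration, whereas its relative needs roughly 30 times its own. No common multiplier suits both. Since this is known for one pair and one strain, measure yours. Run separate twofold series, below and above the buffer values, at your sequencing culture density and harvest time. Read XTT reduction against untreated cells and check Sytox Orange entry. Submit cultures showing comparable partial inhibition and mostly intact membranes.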